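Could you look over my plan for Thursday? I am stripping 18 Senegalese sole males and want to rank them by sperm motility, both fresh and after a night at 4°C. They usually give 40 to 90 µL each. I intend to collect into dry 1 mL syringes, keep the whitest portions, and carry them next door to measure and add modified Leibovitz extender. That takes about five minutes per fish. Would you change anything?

Your ranking could mark good males as poor because of handling damage. Sole milt nearly always contains urine, however white it looks, and urine appears to activate sperm early. Five undiluted minutes will cost both motility and storage life.

Load each syringe with 160 µL of extender, right to the tip, before touching the fish. Draw every drop straight into it, urine included, and mix gently. Then subtract 160 µL from the total to find the milt volume, top up until the extender equals four times that volume, and chill.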